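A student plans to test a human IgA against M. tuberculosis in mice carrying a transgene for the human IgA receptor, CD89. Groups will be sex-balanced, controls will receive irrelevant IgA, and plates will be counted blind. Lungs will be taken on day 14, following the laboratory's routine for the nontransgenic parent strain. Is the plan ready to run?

One element, the date, was validated in a different animal. Separately maintained or engineered stocks can gain activities that nobody has looked for, and an experiment will absorb them into its answer. In fission yeast, routine crossing can turn a bystander gene into an antidote to a spore poison, so that the poison gene appears inactive in an apparently standard stock.

The corresponding danger is a mouse that already restrains early infection, leaving the IgA little to show. There is a precedent. Despite their C57BL/6 ancestry, untreated mice with humanized Fcγ receptors can carry fewer lung bacteria than wild-type mice at two weeks, though they catch up by four. The cause is unknown, so this raises only a suspicion about CD89 mice.

The plan therefore needs a pilot. The student should infect untreated transgenic and parental mice together, sample seven or eight of each at two, three and four weeks, and take the first date with comparable counts well above the detection limit. For IgG in the Fcγ receptor line, the default is day 21 with a second dose on day 10, ahead of the anti-human response at four to five weeks. IgA clears faster, so a later harvest will need its own redosing interval and a check for anti-human antibodies.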